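# An inhibitor that reduces receptor current can miss the receptor's role in spine shrinkage

In acute hippocampal slices from juvenile mice, brief NMDA exposure shrinks CA1 dendritic spines, and this requires the NMDA receptor subunit GluN2B. Yet the standard GluN2B inhibitor Ro 25-6981 leaves shrinkage intact, even at 30 µM, which halves synaptic NMDA receptor current. The usual approach is to apply a selective inhibitor, confirm that current falls, and read an unchanged outcome as showing that the subunit is dispensable. Here, that gives the wrong answer.

Shrinkage needs agonist binding to GluN2B and signaling through the subunit's cytoplasmic tail, but not ion flow through the channel. Deleting GluN2B or replacing its tail with that of GluN2A largely removes shrinkage, whereas blocking the pore spares it. A smaller current therefore does not show that you have interrupted the signal that shrinks spines.

Ro 25-6981 may fail because it acts allosterically, reducing current while leaving agonist bound. Alternatively, shrinkage may be sustained by mixed receptors containing both GluN2A and GluN2B, which the drug largely spares.

Either way, use conantokin-G, which competes at the GluN2B glutamate site. It removes most of the shrinkage, about as much as deleting GluN2B does. It also reduces current and inhibits mixed receptors, so alone it cannot tell you whether ion flow is needed or which GluN2B-containing assembly is responsible.

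To test GluN2B dependence:

- Apply 2 µM conantokin-G or vehicle from 40 minutes before recording until the experiment ends.
- Image a baseline, induce shrinkage with 20 µM NMDA for 3 minutes, and follow the same spines for an hour. Expect roughly 15% volume loss with vehicle and a few percent with conantokin-G.
- Where the subunit assignment must be firm, confirm it genetically, because the drug's selectivity is incompletely characterized. Delete GluN2B conditionally in scattered CA1 neurons, as whole-animal deletion is lethal.

This holds for bath-applied NMDA in slices from mice about 25–35 days old. It isn't established for cultures, other ages or synaptic induction. Before relying on Ro 25-6981 in those settings, compare it with conantokin-G and vehicle in interleaved samples. If only conantokin-G suppresses shrinkage, your conclusion depends on the inhibitor you chose.

Ro 25-6981 remains reasonable when your aim is to reduce current through receptors with two GluN2B subunits. When you are asking whether spine shrinkage needs GluN2B, use conantokin-G by default, and do not rule out the subunit because Ro 25-6981 has no effect.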